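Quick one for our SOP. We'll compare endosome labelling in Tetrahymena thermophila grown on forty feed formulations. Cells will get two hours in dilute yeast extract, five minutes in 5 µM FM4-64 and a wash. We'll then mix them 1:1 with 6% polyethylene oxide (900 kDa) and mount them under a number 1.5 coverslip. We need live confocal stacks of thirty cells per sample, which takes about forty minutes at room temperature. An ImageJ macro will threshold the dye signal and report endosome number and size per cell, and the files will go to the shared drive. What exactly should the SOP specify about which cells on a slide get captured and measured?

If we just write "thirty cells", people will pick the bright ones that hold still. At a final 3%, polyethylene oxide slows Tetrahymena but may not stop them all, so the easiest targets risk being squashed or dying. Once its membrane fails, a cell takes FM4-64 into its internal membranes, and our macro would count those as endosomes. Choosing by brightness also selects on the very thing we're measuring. So far we've assumed that only a damaged cell gives misleading staining, so that in one with beating cilia and a normal outline, every bright object is an endosome. Nothing in the protocol warns of an exception, and we couldn't reason our way to it. A small amount of experimental evidence from this organism supplies one, however. Some immobilized cells develop large, apparently multivesicular phagosomes that take up FM4-64. They tend to become more frequent the longer the coverslip is on, and are especially evident in polyethylene oxide. Whether they reflect stress is uncertain. Comparing the dye channel on a new mount and a forty-minute-old one should reveal them.

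Our macro would count these bodies, and a healthy outline doesn't rule them out. We can recognise them by form, which lets us screen fluorescence without favouring bright or dim cells.

Let's specify a fixed route, with each intact, stationary cell inspected in the FM4-64 channel and measured only if it has few or none of these bodies. Because the risk grows with time, replace slides often. Tally exclusions by formulation too, in case the screen hides a real feed effect.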